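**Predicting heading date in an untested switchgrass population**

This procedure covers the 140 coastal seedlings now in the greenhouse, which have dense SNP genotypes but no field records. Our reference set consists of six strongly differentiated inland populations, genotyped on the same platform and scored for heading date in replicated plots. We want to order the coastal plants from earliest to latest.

The customary model includes population or principal components (PCs) as fixed effects. In an unseen population, the former usually weakens the ranking and the latter occasionally wreck it.

1. **Remove design effects but retain population differences.** Those differences may help estimate effects of alleles segregating in the coastal plants.
2. **Fit y = μ + u + e, fixing only μ, and sort on predicted u.** Set Var(u) = Gσ², with genomic relationships G covering inland and coastal plants. This avoids extrapolating unshrunk PC slopes.
3. **Challenge this default by holding out each inland population whole.** Random folds make the models look equivalent, and other groups report mixed outcomes. Compare within-population correlations, including the worst loss, and change models only for consistent improvement.
4. **Examine G with the leading PCs subtracted.** Few surviving coastal–inland links mean that the ranking warrants extra caution.
5. **If marker effects may vary by population, try multiplying the marker cross-product XX′ elementwise by a Matérn correlation of PC distances.** As a tentative rule, demand much better fit and success in step 3, since this can also harm accuracy.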